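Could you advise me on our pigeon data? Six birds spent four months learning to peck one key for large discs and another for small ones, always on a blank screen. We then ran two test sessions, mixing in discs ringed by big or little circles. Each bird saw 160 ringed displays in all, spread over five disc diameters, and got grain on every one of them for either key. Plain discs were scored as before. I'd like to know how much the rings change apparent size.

A standard comparison of curve midpoints will answer this.

The thing I checked first was whether your birds could profit from correcting for the rings. That happens when a context appears over thousands of trials and at least some of those trials are scored by physical size. Even with free rewards on the ambiguous ones, the remaining errors are lopsided, and animals learn to offset the illusion. Such experiments need a reward boundary that tracks the estimated perceptual bias.

Your months of training involved no rings, though. The rings appeared on just 160 probes, none of which penalized either answer, so correcting for them never paid.

Go ahead and fit the proportion of "large" choices against diameter with a cumulative normal, sharing a small lapse rate across the three displays. Use plain discs from the same two sessions as your baseline. Subtract their 50% point from that of each ringed display; a positive difference means the ring made discs look smaller. Show every bird with a bootstrap interval, since 160 trials give only modest precision.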